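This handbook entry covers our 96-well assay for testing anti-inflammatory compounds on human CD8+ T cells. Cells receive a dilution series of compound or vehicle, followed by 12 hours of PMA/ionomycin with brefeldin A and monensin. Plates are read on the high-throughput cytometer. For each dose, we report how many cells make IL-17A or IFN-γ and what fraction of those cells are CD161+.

1. Include unstimulated wells for each donor, because they provide the CD161 reference.
2. Stain for viability, CD3 and CD8, but hold back anti-CD161. Stimulation appears to internalize the receptor, so staining now would undercount positive cells.
3. Fix and permeabilize with the Foxp3 buffer set, then block Fc receptors. Clone DX12 still recognizes CD161 after this treatment.
4. **Add DX12 with both cytokine antibodies in permeabilization buffer for 30 minutes at 4°C.** This step matters most, since the antibody can now reach CD161 inside the cell.
5. Wash twice in the same buffer to remove free antibody, and acquire. Gate on permeabilized fluorescence-minus-one wells, since processing changes background.
6. Divide CD161+ producers by all producers of each cytokine. Call this surface plus intracellular CD161, because both pools are stained.
7. Before screening, run both staining orders in a few donors, as full recovery is unproven. The ratio of stimulated to unstimulated CD161+ frequency should be closer to one with the later stain. If it stays low, check cell death and stimulate for less time.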